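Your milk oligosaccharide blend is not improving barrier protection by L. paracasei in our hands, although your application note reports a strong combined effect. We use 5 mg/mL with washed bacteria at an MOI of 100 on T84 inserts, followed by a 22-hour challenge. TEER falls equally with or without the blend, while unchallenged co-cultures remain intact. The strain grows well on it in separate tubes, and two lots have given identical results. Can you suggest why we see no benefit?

The likeliest explanation is too many bacteria. An MOI of 100 on confluent T84 is typically around 10⁸ CFU/mL, whereas combined protection overnight can peak near 10⁵ and vanish above 10⁷, perhaps because heavy inocula reach full density without the blend. Overdosed monolayers can look intact until challenged. The optimum depends on strain and challenge, so first test tenfold steps from 10³ to 10⁸ CFU/mL under challenge, with and without blend. Choose the dose where the combination most exceeds its separate effects, even if the medium falls to about pH 5.

Second, glucose in T84 medium may repress use of the blend, and washing removes any protective metabolites already made. Try pre-growing the strain with the blend as its only added carbohydrate, then applying it with fresh blend in low-glucose, antibiotic-free apical medium 4 to 6 hours before challenge. Keep the basolateral medium unchanged.

Third, the challenge may be too severe for any benefit to show. Titrate it to a 30 to 50% TEER drop and read at 4, 8 and 22 hours.

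Fourth, use of milk oligosaccharides varies by strain and is often limited in L. paracasei. Growth in tubes can come from the base broth or residual lactose, so compare against no added sugar and a matching trace of lactose. Two identical results make a faulty lot unlikely.

If lower inocula don't help, run challenge alone, blend alone, bacteria alone, and the combination with ordinary or pre-grown bacteria at the milder challenge. Add 10% filtered supernatant from a blend-grown culture, with and without neutralization, which can weaken it. Include pH-matched uninoculated broth, since MRS itself can protect. If only the supernatant protects, metabolite production on the insert is probably limiting. If nothing does, send us your strain and challenge details so we can compare them with the application note's conditions.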